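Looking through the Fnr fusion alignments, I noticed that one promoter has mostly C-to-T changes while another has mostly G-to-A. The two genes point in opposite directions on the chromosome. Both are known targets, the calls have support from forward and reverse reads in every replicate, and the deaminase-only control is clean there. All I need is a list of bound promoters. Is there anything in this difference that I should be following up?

No, this is what you would expect, and both promoters belong on your list. The deaminase converts C to U on whichever strand it can reach. An edit on the reference strand appears as C-to-T, while the same edit on the other strand appears as G-to-A.

The commonly used cytidine deaminases need single-stranded DNA, and transcription preferentially exposes the non-template strand. Genes pointing in opposite directions therefore tend to show opposite changes in reference coordinates. Support from both read directions, agreement between replicates and a clean deaminase-only control already cover the artefacts worth worrying about.

To build the list:

1. Count C-to-T and G-to-A changes together in each promoter window, making sure that your filters keep both so that you do not lose targets in one orientation.

2. Keep the promoters where editing reproducibly exceeds the deaminase-only control, using these two known targets to check that your threshold is sensible.

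3. Where an edited region lies between divergent genes, list both as candidates, since binding there does not establish which one Fnr regulates.

If you sort the list by editing frequency, avoid reading the order as binding strength, because transcription and the number of editable cytosines also affect the signal. No extra experiment is needed for the strand difference.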